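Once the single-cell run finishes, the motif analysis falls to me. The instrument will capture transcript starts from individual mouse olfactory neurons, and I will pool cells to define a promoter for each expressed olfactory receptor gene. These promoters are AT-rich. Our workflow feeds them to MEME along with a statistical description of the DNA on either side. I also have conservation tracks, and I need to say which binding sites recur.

I should add a second MEME search with genome-wide promoters as the background. That yields homeodomain-like motifs in mouse olfactory receptor promoters, where the flanking background misses the true homeodomain motif. Afterward I'll mask the top motif and TATA boxes, search again, and look for unrecovered known motifs using their matrices. Because I can't rule out spurious AT-rich hits, I'll put a few dinucleotide-preserving shuffles through the same genome-wide-background search. An extra motif makes my report only if it scores higher in real promoters and its sites are better conserved than other promoter positions.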